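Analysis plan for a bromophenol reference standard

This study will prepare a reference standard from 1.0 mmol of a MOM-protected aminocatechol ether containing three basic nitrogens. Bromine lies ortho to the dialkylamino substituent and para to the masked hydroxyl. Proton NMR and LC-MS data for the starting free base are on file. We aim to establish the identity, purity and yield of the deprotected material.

Preparation. We will deprotect with HBr because HCl can both debrominate and chlorinate such activated rings. Bromination is thought to reverse in acid, and using bromide means that rehalogenation can restore the target. Support is limited to one substrate, so a small pilot will come first.

At full scale, acetyl bromide (0.30 mL) will be added slowly to the substrate in dry methanol (10 mL) at −60 °C. Stirring will continue for 30 minutes cold and about 12 hours at ambient temperature. Once conversion is confirmed, vacuum evaporation alone will furnish the hydrobromide. Chloride sources and electron-rich scavengers will be excluded.

Purity. Taking the product's ⁷⁹Br ion as M, we will search the crude LC-MS data for M − 78 without a halogen pattern (debromination) and M − 44 with a 3:1 pair (chlorination). NMR will be supporting evidence only, because chlorination preserves the aromatic splitting.

Yield. Elemental analysis will set the formula weight, allowing for protonation of all three nitrogens, including the aniline.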